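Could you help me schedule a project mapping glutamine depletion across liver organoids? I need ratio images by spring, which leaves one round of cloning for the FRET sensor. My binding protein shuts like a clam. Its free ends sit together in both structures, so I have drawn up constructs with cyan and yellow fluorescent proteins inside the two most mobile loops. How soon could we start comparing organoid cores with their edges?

Your maps depend on a responsive sensor, so spend that cloning round on the termini. Two bulky insertions can spoil folding or closure, whereas neighbouring ends can report binding, probably by turning the fluorophores. Fuse every combination of five donors and five acceptors, native and circularly permuted, to the intact binder through short linkers. Keep clones whose emission peaks move reproducibly in opposite directions with glutamine. Evidence for this preference is limited, so hold the loops in reserve. Schedule the comparison after checking selectivity and calibrating in organoid cells.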